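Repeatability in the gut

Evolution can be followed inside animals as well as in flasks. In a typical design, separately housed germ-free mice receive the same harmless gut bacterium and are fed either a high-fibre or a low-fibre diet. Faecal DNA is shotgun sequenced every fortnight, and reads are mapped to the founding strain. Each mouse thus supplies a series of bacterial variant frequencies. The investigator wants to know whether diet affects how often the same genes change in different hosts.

Compare the diets using all mutations, then again using only mutations detected on at least two dates in the same mouse. The contrast shows how much of an apparent diet effect depends on variants seen just once.

The reason lies in the Jaccard index, J = |A∩B| / |A∪B|, where A and B are two hosts' sets of mutated bacterial genes. Four shared genes in a union of ten give 0.40. Ten further genes, each briefly detected in just one host, would reduce this to 0.20. A diet associated with more short-lived lineages or calling errors can thus appear less parallel. Frequency filtering is no substitute, since a transient can be momentarily common. Nor is subtracting chance overlap, which is well below 0.01 for such lists in a genome of thousands of genes.

Begin by discarding ancestral, synonymous and low-frequency variants. Next, record how many dates each mutation appears on in each mouse. Only then collapse mutations into genes, so that unrelated single sightings do not count as persistence. Form a complete set and a persistent set for every host, without requiring fixation. Count the genes supported only by transients, and examine their relationship to diet, depth and batch.

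For each kind of set, calculate mean J within each diet and the difference between diets. Obtain a P value by reassigning diet labels among mice, as pairs involving the same mouse are not independent. Also try restoring high-frequency mutations first found at the last collection.

Report both analyses, drawing conclusions about lasting parallelism from the persistent one. A difference that falls towards zero, alongside more transient-only genes on the less similar diet, suggests dilution. A difference that endures has some additional cause. Nonsignificance does not demonstrate equality.

This procedure cannot be applied to a single terminal sample, and infrequent collection may lose adaptive mutations. Repeated detection also falls short of proving selection, because hitchhikers and mapping errors recur.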